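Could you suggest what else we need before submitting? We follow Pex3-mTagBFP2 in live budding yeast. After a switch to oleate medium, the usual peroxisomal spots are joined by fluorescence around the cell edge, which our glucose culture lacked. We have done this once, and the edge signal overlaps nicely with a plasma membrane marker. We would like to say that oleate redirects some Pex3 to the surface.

Edge signal like yours can arise from real transport or from mTagBFP2 itself, whose fusions often appear at the yeast plasma membrane in some experiments and not others. Either would overlap your marker. Exchange the tag for GFP, changing nothing else. Then run both strains together in glucose and oleate on three or more days, recording the proportion of cells with edge signal per day. Submit the claim only if oleate consistently moves the GFP version too. Signal unique to the blue fusion should be reported as a probable tag artifact.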